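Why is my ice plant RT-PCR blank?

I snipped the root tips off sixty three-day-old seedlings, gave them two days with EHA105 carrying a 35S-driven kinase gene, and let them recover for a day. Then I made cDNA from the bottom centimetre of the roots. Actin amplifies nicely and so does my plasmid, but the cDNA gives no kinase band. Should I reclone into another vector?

Recloning now could mean discarding a good construct. In seedlings like yours, EHA105 expresses mainly in cotyledons, and roots show no GUS staining. Snipping the tip improves transformation, but it does not tell you where expression will be. Repeat the infection unchanged, then blot, freeze and extract just the cotyledons, adding a no-RT control to your PCR. Evidence for this pattern is limited, so also stain some whole seedlings given intron-containing GUS. Suspect your vector only if those cotyledons turn blue while your cotyledon cDNA still gives no kinase band.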